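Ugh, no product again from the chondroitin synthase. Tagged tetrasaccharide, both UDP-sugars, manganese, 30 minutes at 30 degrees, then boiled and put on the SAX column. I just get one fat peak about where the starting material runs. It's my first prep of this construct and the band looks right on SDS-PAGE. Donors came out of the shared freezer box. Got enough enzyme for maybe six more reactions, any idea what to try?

I'd suspect the shared donors first, then inactive enzyme, since a correct band says nothing about folding. Before spending any enzyme, though, check that the fat peak isn't hiding product. Inject acceptor and donors separately, then rerun a smaller amount of your old reaction with a shallower gradient and a high-salt finish. Monitor the tag, because nucleotides dominate at 260 nm.

Get fresh UDP-GlcA and UDP-GalNAc, checking that nobody has substituted UDP-GlcNAc. Then use three reactions: each donor alone, and both together. Try 10 to 20 µL with 50 µM acceptor, 1 mM donor, 10 mM fresh manganese chloride and 50 mM Tris at pH 7.2. Avoid phosphate and EDTA, which tie up manganese. Incubate at 30 degrees, sampling at two hours and overnight, alongside a no-enzyme control. Stop with cold ethanol at a 1:1 ratio and spin, in case boiling harms your tag.

Only the donor matching your acceptor's nonreducing end should add. If that works but both together go no further, suspect the other donor or catalytic site. If neither adds, check the acceptor's origin: lyase-made fragments have an unsaturated end that cannot be extended.

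Save the last three reactions for a proven acceptor, ideally beside a borrowed active enzyme. If only yours fails, verify the construct and remake it with cooler expression, storing it in glycerol as single-use aliquots.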